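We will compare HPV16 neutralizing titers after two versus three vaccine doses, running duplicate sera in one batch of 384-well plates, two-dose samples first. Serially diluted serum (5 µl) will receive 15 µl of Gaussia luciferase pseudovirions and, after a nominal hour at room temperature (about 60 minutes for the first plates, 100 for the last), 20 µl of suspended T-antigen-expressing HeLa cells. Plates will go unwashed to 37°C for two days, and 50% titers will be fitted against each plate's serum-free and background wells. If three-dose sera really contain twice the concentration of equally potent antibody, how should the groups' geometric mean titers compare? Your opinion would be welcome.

The three-dose geometric mean titer should be about twice the two-dose value. Serum with twice as much equally potent antibody reaches the same neutralizing concentration after one more twofold dilution.

The unequal pre-incubation deserves a thought, because the three-dose samples get the longer wait. If binding were incomplete at 60 minutes and stopped when cells arrived, their advantage would be inflated. However, adding cells only dilutes the mixture twofold, and the antibody stays in the unwashed wells for two days. HPV16 enters cells slowly, over many hours, and remains open to neutralization for hours after attachment. Binding therefore continues well beyond the nominal incubation, and an extra 40 minutes adds little to the time available. Any drift in pseudovirion infectivity over that interval is also shared by each plate's serum-free wells and largely normalizes out.

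The design is sound for this comparison. Expect a ratio near 2, or a difference of about 0.3 in log10 titer, with its precision set mainly by the number of donors and the variation among them.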